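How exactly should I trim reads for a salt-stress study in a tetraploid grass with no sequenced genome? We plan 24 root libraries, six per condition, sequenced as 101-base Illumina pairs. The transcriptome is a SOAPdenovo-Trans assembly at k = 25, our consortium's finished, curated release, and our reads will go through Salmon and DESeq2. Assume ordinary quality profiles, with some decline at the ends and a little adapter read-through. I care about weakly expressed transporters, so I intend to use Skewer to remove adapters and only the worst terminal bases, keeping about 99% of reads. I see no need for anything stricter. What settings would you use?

I'm weighing what leftover errors cost against what shortening reads costs. If a read ends in ten Q15 bases and the rest average Q30, it carries about 0.4 errors. Salmon still has ample exact 31-base seeds, and its selective alignment tolerates several mismatches. Ordinary end decline should lose very few fragments.

The SOAPdenovo-Trans assembly gives me brief pause, since one error can create up to 25 false k-mers and complicate the graph. But that assembly is finished and these reads won't enter it, so trimming cannot change which transporters it contains.

Tetraploidy matters more directly. If homeologs differ by 2 to 5%, a nonoverlapping pair covers about four to ten distinguishing sites. A random error rarely hits one and converts it to exactly the other copy's base, whereas cutting 20 bases from each mate discards a fifth of that evidence. Stricter filtering also removes counts from weak transcripts, while losing 1% barely alters their precision. Adapter read-through can lower alignment scores, but the plan already removes it.

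I'm confident that gentle trimming is right here. I would run Skewer with -m pe -q 5 -Q 0 -l 31, supplying the kit's two adapter sequences through -x and -y and leaving adapter error tolerances at their defaults. This trims each 3′ end until it reaches a base of at least Q5, applies no mean-quality filter, and keeps reads long enough for Salmon's default index, which needn't match the assembly's k. Use those settings on all 24 libraries and proceed as planned.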